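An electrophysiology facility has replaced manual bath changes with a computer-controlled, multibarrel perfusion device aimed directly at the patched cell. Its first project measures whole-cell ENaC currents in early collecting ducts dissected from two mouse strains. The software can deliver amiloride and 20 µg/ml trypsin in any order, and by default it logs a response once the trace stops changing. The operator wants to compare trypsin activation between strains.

Question 1. Is the default suitable?

No. The response peaks and then falls, while untreated currents drift upward, so cells logged at different times are not comparable.

Question 2. What should the program do?

It should cycle amiloride every two minutes and divide the amiloride-sensitive current three minutes after trypsin arrives by that one minute before. Pilots must confirm the usual 3–5 minute peak on this device.

Question 3. How is drift removed?

Run identically timed mock switches in separate cells, and subtract each strain's mean mock ratio from its treated cells' ratios.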